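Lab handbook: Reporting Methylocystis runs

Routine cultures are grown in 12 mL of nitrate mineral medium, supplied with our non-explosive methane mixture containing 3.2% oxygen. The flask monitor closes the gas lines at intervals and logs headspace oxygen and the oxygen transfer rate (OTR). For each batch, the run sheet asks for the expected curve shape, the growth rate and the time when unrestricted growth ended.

1. Expect OTR to round into its plateau over hours. The sharp corner familiar from air is unlikely with so little oxygen.
2. Inspect headspace oxygen for dips during closures and decline across cycles. Both reduce the driving force for transfer and probably contribute to rounding, although this is unproven.
3. Take the growth rate from the straight part of ln(OTR) against time, because including the shoulder lowers the slope.
4. Record departure from that line as the end of unrestricted growth. The plateau arrives hours too late to mark it.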